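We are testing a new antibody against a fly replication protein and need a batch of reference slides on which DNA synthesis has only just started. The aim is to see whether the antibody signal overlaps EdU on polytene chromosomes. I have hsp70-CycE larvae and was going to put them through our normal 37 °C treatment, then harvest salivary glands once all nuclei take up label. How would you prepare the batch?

Induce at 35 °C for 30 minutes, then harvest after 70–90 minutes at room temperature. Take larvae just short of pupation so that little natural replication remains. Your normal treatment reaches full labeling only after two or three hours, leaving a mixture of stages unsuitable as a reference. The suspected, unproven cause is that cells escape a heat-induced transcription block at different rates. Timing may vary by stock, so inspect trial slides before making the batch. You want bright EdU spots in decondensed regions while compact bands remain unlabeled.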